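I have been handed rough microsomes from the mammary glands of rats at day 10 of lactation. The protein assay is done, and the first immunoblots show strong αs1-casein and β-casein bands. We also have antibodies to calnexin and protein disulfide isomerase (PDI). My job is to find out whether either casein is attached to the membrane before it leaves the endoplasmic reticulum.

My reflex is carbonate at pH 11.2, but in casein-filled vesicles it leaves luminal protein behind, even with saponin, DTT and 1 M KCl. Some of that residue floats, so a gradient could still make β-casein look bound. I need to open the vesicles and also dissociate their casein micelles.

Working at 4°C with protease inhibitors, I will dilute 100 µg of protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. After 30 minutes, I will spin at 110,000 g for an hour, save the supernatant, wash for 15 minutes in 10 mM HEPES pH 7.4 and respin.

Next I will bring the membranes to 60% sucrose in 2 ml, overlay 2 ml of 40% and 0.5 ml of 10%, and spin at 35,000 g for 15 hours.

I will blot everything beside an unpermeabilised control. Casein in the top three 1 ml fractions counts as membrane-associated only if calnexin floats and essentially all PDI was released.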